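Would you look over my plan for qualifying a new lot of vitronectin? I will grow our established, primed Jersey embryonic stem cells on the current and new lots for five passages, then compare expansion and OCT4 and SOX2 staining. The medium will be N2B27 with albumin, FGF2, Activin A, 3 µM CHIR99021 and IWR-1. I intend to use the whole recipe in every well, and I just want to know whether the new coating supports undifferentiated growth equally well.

Your medium contains 3 µM CHIR99021, and that makes keeping IWR-1 the right call. At this dose, the WNT activator causes feeder-free bovine cells to lose OCT4 and SOX2, and IWR-1 prevents the loss.

The inhibitor can become dispensable when established cells grow on vitronectin with FGF2 and Activin A and no activator, at least for four to five passages. Experience with that differs from lab to lab, so you would test your line if you ever switched to such a medium. For this job, go ahead with an ordinary lot comparison.

1. Write down your acceptance limits for growth and marker-positive fraction, using the normal variation between runs on your current lot.
2. Coat plates with each lot at the same concentration, for the same time and at the same temperature. Have a colleague code them.
3. Prepare a common batch of complete medium, including 2.5 µM IWR-1, so that the coating is the only difference.
4. Seed three wells per lot at equal density from a single suspension. Inspect attachment the following day.
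5. Feed and split both sets on the same schedule for five passages. At each split, divide the viable harvest by the number seeded, and multiply these ratios together to get total expansion.
6. Fix and stain both sets together for OCT4 and SOX2, including a nuclear counterstain and a secondary-only control. Image them with identical settings and calculate the percentage of nuclei carrying both markers.
7. Repeat from two more independent starting cultures. Average the wells within each run, then decode the plates and compare the lots run by run.

Accept the new lot if expansion and staining both fall within your limits. If either is repeatedly too low, keep the medium as it is and request another lot.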